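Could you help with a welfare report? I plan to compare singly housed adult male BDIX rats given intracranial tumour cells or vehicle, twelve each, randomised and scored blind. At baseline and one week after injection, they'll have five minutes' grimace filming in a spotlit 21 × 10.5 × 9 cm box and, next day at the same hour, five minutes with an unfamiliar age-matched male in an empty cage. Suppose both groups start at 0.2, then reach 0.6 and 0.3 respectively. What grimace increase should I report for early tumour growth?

The tumour group rises by 0.4 and the vehicle group by 0.1. The vehicle change captures surgery, injection and repeat testing, so subtraction isolates the tumour's contribution unless the tests affect the groups very differently.

One concern is lasting distress from confinement or meeting a stranger. Each session involves ten minutes of testing, followed after baseline by roughly a week, or 10,000 minutes, of recovery. Stress hormones after such brief challenges usually settle within an hour or two. Each social encounter also follows filming, so it cannot affect that session's score. Serious fighting could leave longer effects, and encounters should be stopped if it begins, but carryover would have to add about 0.3 selectively in tumour rats to explain the result. That is unlikely when shared procedures add only 0.1.

The box itself is snug, holding about two litres. A rat of roughly 300 g uses around 30 to 50 mL of oxygen in five minutes, against about 350 mL present, so ordinary ventilation is ample. Light or confinement could cause squinting, but both groups experience them, and baseline scores of 0.2 on the usual 0 to 2 scale leave plenty of room before saturation.

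The report should give a tumour-associated increase of 0.3 grimace units at one week, calculated as (0.6 − 0.2) − (0.3 − 0.2), with a confidence interval from the individual rats' changes. The total rise of 0.4 can appear alongside it to describe the combined burden of tumour and procedures.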